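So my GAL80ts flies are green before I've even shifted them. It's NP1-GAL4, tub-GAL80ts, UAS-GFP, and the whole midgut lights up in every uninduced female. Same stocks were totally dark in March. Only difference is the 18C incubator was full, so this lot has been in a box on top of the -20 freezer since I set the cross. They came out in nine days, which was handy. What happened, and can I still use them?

Your flies almost certainly got warm enough to partly inactivate GAL80ts. Freezers shed heat, and nine days from cross to adult suggests roughly 27 to 29C, compared with about 19 days at 18C. They have effectively been induced throughout development.

I wouldn't use them for anything needing adult-only induction or an uninduced control. Cooling restores repression, but cannot undo developmental effects of anything else you were driving. They are fine for dissection practice or checking the expression pattern, and with GFP alone, they may be usable once it fades.

1. Leave a min/max thermometer in the box for a day, since the temperature will cycle with the compressor.
2. Reset the cross now at a measured 18C, borrowing incubator space if necessary. A steady 20C is often adequate, provided you confirm that uninduced guts are dark. You can reuse the parents in fresh vials.
3. Move a few green females to 18C and dissect them after one to two weeks, because GFP is slow to clear. Fading confirms that GAL80ts still works.
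4. If the new progeny are green at 18C, suspect that tub-GAL80ts has been lost, and check by PCR or return to a backup stock.

For the next batch, keep adults at 18C for three to five days before shifting to 29C, and leave some siblings behind as controls.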